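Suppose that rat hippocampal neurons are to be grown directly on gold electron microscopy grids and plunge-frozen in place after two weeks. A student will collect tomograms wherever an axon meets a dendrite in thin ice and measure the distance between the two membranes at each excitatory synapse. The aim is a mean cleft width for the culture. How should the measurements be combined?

These neurons are frozen where they grew, so their synapses never pass through a homogenizer. Each postsynaptic membrane is still part of a whole dendrite.

Combining widths becomes a problem when terminals are torn out of tissue. Some then keep a sealed postsynaptic compartment, while others keep only an open patch of membrane. In one type of adult rat hippocampal preparation, the open class has clefts several nanometers wider, and an overall mean depends on how many of each were imaged. A culture frozen in place has no class of terminals torn open by isolation, so there is nothing of that kind to sort.

The ordinary procedure therefore applies. Choose a landmark, such as the center of each bilayer, and use it throughout. Measure perpendicular to the membranes at several positions along each cleft, and average these to give one value per synapse. Keep track of which independent culture supplied each value, so that variation between cultures can be shown. Then average the excitatory synapses together, and report the mean and spread as the cleft width of these cultured neurons.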